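Three HA epitopes add just 27 residues to the C-terminus of the human TRPM2 channel, yet almost silence its response to hydrogen peroxide. The channel still arrives at the plasma membrane. The tag probably upsets an adjacent domain needed for opening.

In leaves, a very small membrane protein can light up with a split fluorescent tag at either end, but appear at mitochondria in one arrangement and the endoplasmic reticulum in the other, possibly because an address signal is obscured. Both proteins remain detectable while an appendage changes their behaviour.

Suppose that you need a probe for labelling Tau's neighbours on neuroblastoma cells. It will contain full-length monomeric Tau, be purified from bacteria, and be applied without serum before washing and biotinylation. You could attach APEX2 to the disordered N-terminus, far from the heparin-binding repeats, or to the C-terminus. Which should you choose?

Either choice could crowd a working surface. APEX2 corresponds to those tags, and cell binding to gating or targeting, so a poor placement would yield good protein but an empty receptor list. An enzyme cannot be trimmed like an epitope repeat, so it must be moved.

On Tau, N-terminal APEX2 abolishes detectable binding despite the intact repeats, probably by covering another binding region.

1. Choose the C-terminal fusion, but also purify the other orientation and free APEX2.
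2. Titrate all three around 200 nM for 30 minutes at 4 °C.
3. Wash cold, immunoblot with inputs, and subtract the free enzyme signal.
4. Begin labelling only with a fusion that binds dose-dependently.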